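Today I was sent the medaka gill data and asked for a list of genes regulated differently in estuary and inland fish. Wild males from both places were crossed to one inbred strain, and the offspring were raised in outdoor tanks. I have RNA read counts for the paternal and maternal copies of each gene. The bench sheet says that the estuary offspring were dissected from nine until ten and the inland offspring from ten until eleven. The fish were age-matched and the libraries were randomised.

The bench sheet decides what I can say. Origin plotted against dissection order gives two separate runs. I would like the ratio to cancel the hour between them, but alleles can react differently to warming water, daylight or the clock. With linear drift, my bias would be the hourly slope times that one hour, in either direction.

In field-grown leaves, drift on this timescale can touch more genes than ancestry does. I have no such estimate for gills. Plotting log2(wild count/strain count) against order within each group may reveal it, although seeing nothing would not exclude it. Adjusting for order would mean extrapolating, and the randomised libraries came too late to help.

So I will report these differences as confounded with sampling time and request remaining siblings. We should house the origins in adjacent tanks within randomised blocks, dissect them alternately, and record order, time, operator and tank position. Then I can fit origin, block, operator and a cubic of order within operator, using precision weights, and present the genes that track order beside those that track origin.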